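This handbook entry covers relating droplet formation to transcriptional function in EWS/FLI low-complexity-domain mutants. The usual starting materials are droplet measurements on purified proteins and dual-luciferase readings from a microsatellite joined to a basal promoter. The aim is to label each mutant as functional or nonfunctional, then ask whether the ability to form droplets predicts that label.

1. Before assigning labels, test every mutant on both the isolated repeat and about 1.6 kb of native NR0B1 promoter carrying the same allele. Mutants nearly silent on the first can match wild type on the second.
2. Label a mutant inactive only if it resembles an EWS-domain deletion on both at comparable expression, because false negatives distort the droplet correlation.
3. Analyze discordant mutants separately, since their frequency is unknown and averaging hides them.
4. Check each class by endogenous depletion and rescue, because full native-reporter activity can accompany partial function.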